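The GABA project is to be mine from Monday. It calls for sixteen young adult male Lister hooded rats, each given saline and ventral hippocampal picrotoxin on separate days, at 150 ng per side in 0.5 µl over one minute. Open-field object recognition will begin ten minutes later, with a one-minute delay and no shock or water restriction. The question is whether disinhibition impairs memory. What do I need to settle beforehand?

Normally I would trust the published dose and compare (novel − familiar)/(novel + familiar), but that risks counting side effects as forgetting. Even in this gentle task, the dose depresses sampling and can set most rats shaking, with the odd full seizure, 5–30 minutes after infusion.

Not every lab sees the same thing, so I need my own saline comparison first. I'll log signs for half an hour, sampling, line crossings and time at each object.

If preference falls with no signs, normal sampling and no hyperactivity, I can be fairly confident the impairment is real.

If signs or low sampling appear, I'll try less drug with matched sampling and look again, even at 100 ng. Should the deficit then vanish, either fewer side effects or milder disinhibition could be responsible. Should the side effects stay, I'll name them and claim only reduced novelty preference.

If preference is untouched, I can't just blame the short delay, since dorsal muscimol impairs it at one minute. I'd add that as a counterbalanced control.

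The pilot goes first on the schedule.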